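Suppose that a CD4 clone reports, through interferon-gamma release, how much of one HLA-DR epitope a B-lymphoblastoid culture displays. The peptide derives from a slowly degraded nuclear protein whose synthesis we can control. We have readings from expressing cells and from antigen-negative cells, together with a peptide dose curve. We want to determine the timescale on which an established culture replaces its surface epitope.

In a simple model, protein P is made at rate s and supplies surface epitope E:

dP/dt = s − kP, and dE/dt = aP − bE.

Here k and b are loss constants, and a describes delivery. Induction starts with P = 0, so P grows as (s/k)(1 − exp(−kt)). For a stable protein k is small, and this filling can dominate the curve for days.

To isolate b, we must reset E while P stays at its plateau. Then E/E(steady) = 1 − exp(−bt), with half-time ln(2)/b.

Acid can provide that reset, even for class II. Hold washed cells for 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4 at pH 3.1, then neutralise, wash and reculture. Fix each sample so that E stops changing.

Where the dose curve is roughly linear, R = (stripped − antigen-negative)/(unstripped − antigen-negative) approximates E/E(steady). Otherwise, interpret R only as recovered recognition.

The derivation assumes complete clearance and unharmed cells. Evidence spans few epitopes, so test that R begins near zero, viability holds and added peptide restores stimulation.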